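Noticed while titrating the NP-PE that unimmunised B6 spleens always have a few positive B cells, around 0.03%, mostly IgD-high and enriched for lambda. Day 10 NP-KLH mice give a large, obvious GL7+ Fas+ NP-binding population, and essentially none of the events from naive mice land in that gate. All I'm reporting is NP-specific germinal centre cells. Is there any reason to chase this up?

No, that's what a normal B6 spleen looks like. The naive repertoire contains rare NP-binding B cells, and the anti-NP response in this strain is characteristically lambda dominated, so IgD-high, lambda-enriched cells are just what you'd expect. Some will probably be binding the PE itself.

They don't affect your readout, because they fall outside the GL7+ Fas+ gate. Pick the NP-PE concentration that best separates positive from negative cells within the day 10 germinal centre population, keep an unimmunised mouse in each run to show the background in your final gate, and carry on.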